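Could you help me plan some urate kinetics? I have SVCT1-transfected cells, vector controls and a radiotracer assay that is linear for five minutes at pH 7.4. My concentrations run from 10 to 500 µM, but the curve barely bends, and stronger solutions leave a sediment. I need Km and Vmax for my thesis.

Most people would fit the existing points, dismissing alkali because it forms urate dianion and might stress cells. That leaves both constants undetermined, and the worry is probably needless, because SVCT1 takes up about as much urate in five minutes at pH 10 as at pH 7.4.

Modest differences have not been excluded, so first compare vector-subtracted uptake of 10 µM tracer at both values, matching sodium and using 20 mM CAPS at pH 10. If uptake agrees and cells stay intact, repeat your series there up to 1.5 mM, and report the fit as pH 10 kinetics.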